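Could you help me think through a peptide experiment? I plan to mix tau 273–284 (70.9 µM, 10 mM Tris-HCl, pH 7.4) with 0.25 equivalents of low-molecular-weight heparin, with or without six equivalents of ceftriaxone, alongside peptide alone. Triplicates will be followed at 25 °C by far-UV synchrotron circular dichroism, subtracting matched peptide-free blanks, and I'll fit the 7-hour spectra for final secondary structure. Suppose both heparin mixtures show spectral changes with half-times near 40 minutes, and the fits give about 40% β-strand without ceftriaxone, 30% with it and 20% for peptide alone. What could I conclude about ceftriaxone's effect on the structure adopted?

Comparing final structures only works if both reactions have essentially finished. If ceftriaxone merely slowed conversion, 30% could be a point on the way to 40%. Your kinetics answer that, because seven hours is about ten half-times for both mixtures. For a roughly exponential approach, that leaves around 0.1% of the change still to come, whereas the gap you are explaining is half of the entire heparin-induced rise. The similar half-times also suggest that the drug has little effect on the rate.

The matched blanks remove ceftriaxone's own CD signal, and although fitted percentages are approximate, differences between samples analysed identically are more dependable than the absolute values. CD averages over all the peptide, so the result could reflect either fewer molecules converting or less β-strand in each.

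Provided the triplicates agree well within that ten-point gap, you could conclude that ceftriaxone shifts the heparin-induced end state toward less β-strand. It roughly halves the gain over peptide alone, from 20 percentage points to 10, without abolishing the conversion.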